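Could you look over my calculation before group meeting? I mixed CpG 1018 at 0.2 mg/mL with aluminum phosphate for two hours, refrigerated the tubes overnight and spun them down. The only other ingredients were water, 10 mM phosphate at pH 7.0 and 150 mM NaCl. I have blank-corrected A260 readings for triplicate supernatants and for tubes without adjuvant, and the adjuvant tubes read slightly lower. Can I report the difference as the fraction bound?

Yes. The time to worry is when LDAO is present. At 0.05%, that detergent can remove free CpG, apparently by precipitation, even from clear saline at pH 7. This mimics binding to aluminum phosphate and depletes the control too. Results vary between labs, so check aluminum-free recovery with and without LDAO if you ever add it.

Your ingredients include no detergent, so calculate bound fraction = 1 − (sample A260/control A260) at equal dilutions, and report the replicate error. A small value is reasonable for this negatively charged adjuvant.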